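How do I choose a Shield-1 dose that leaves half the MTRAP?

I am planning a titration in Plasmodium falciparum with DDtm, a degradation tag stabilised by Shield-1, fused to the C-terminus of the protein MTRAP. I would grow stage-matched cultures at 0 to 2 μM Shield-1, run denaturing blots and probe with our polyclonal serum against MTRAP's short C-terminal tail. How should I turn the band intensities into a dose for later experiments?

Best answer: Change the antibody first. On denaturing P. falciparum blots, the tail serum detects native MTRAP but misses MTRAP-DDtm even when it is present, so blank lanes would tell you nothing about dose.

Probe for MTRAP's thrombospondin repeats or middle region, which lie away from the tag. Identify the fusion near the native apparent mass plus the tag mass, absent from untagged parental lysate. Keep signals in the linear range, normalise to loading and divide each by the 2 μM value. If the curve crosses 0.5, use the dose at that crossing.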